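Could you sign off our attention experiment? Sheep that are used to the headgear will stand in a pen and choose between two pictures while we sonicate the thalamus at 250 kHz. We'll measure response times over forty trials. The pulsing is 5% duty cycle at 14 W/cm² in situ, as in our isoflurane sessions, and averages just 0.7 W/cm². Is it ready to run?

Your protocol crosses from sleeping subjects to behaving ones with the exposure unchanged. Anesthesia hides whether a stimulus is bothersome, and anything bothersome can alter task performance without acting on the intended circuit.

At this exposure, low average and all, expect most sheep to shake their heads or start suddenly. The reason is unknown, and familiarity with the headgear doesn't prevent it. You could read the resulting slow choices as thalamic suppression.

So add one step before running. Try roughly ten seconds of sonication on each sheep, and keep reducing and retesting until it stands calmly. Many will need about a third of your intensity, around 5 W/cm² in situ, and an occasional one about a tenth. Muscle recordings still show suppression at tolerated doses, but confirm your attention effect against off-target sessions at each animal's own setting.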